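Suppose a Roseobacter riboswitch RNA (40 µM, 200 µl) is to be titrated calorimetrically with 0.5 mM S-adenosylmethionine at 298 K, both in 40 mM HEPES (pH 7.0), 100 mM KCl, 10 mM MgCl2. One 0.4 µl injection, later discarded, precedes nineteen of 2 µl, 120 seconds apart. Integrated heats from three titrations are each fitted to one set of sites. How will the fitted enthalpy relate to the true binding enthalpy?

Let's follow SAM from the bottle, since the fit measures heat per mole injected. Counterions and water contribute weight, so we set its concentration by absorbance. Some will have epimerised at sulfur or decomposed to methylthioadenosine. If a fifth were inert, our enthalpy would be roughly a fifth too small. However, this is presumably the Roseobacter SAM/SAH riboswitch, which mainly recognises the adenosine end and barely discriminates at sulfur. Those products probably bind too, and little more forms during a 40-minute run.

In the cell, about 19 nmol of ligand meets 8 nmol of RNA, enough to approach saturation at micromolar affinity. Standard fitting accounts for displaced liquid, while misfolded RNA mainly lowers the fitted stoichiometry.

Finally, we collect dilution heat along with binding heat. Each injection delivers 1 nmol, giving roughly tens of microjoules early on, against perhaps one or two of background. The matched 40 mM HEPES should absorb the salt's acidity, and a SAM-into-buffer titration lets us subtract the remaining offset.

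We therefore expect the fitted enthalpy to approximate the true value, within roughly 10–20%, with no large distortion. It describes binding under these conditions, including the accompanying RNA folding and any linked ion or proton exchange.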